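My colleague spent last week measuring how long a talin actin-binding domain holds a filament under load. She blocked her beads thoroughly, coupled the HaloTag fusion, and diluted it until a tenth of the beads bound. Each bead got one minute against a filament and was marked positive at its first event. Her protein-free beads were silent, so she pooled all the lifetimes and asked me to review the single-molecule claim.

Covalent chemistry does not guarantee that every molecule on a bead is covalently held. Some beads bind once and never again, probably because load strips adsorbed protein from the blocking layer. Her scoring counts these as positive, which inflates the active fraction. Their lifetimes may also be short, since either the bond or the anchor can fail. Beads that never met talin say nothing about this.

She should prepare a parallel batch that lacks only the HaloTag ligand and still receives the full talin fusion. She should then score both batches by requiring at least two separate loaded events. Beads with one event stay in the total and are reported separately, but their lifetimes are dropped. The artifact's frequency is unknown, so her control must settle whether she needs more washing or a stricter cutoff.

Her search may also be too brief. At two events per minute, one minute misses about 40% of real molecules, whereas three minutes misses under 2%. Finally, she should keep lifetimes only from beads that always release in one step over tens of events.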